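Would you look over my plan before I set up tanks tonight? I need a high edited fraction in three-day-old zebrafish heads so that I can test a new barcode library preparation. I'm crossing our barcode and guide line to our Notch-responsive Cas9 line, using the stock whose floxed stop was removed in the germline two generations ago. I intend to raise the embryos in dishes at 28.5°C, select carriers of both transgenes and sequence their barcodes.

Your plan is fine as written. Repeated heat pulses in 4-hydroxytamoxifen are useful when Cas9 must first be unlocked by heat-shock CreERT2, because an isolated shock appears to recombine few cells. Your embryos inherit the already excised allele, so every cell can express Cas9 when Notch is active. Neither heat nor drug has anything left to unlock.

Raise them at 28.5°C, pick the double carriers and collect heads on day three. Include Cas9-negative barcode siblings as your unedited reference, then amplify and sequence as you normally would.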